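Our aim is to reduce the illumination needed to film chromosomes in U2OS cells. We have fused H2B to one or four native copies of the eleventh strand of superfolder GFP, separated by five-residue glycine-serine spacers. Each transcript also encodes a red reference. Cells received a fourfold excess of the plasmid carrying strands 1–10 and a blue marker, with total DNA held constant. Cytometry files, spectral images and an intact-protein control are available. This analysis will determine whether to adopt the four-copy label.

The standard first choice is to repeat the native strand and measure the gain, and that is appropriate here. Redesign becomes worthwhile when a strand works alone but poorly in tandem, as with mNeonGreen3A, whose hydrophobic residues probably make neighboring copies associate. Our strand comes from superfolder GFP, which works in arrays with these spacers. We will therefore analyze the constructs as built.

We will select blue-positive cells, divide green signal by red signal in each cell, and take the median as B. The gain will be B(4)/B(1). We expect roughly two- to threefold, so falling short of fourfold will not count as a defect. We will also express both values relative to intact protein, to confirm that a weak single tag is not exaggerating the improvement.

The spectral images will serve for routine checks that emission is unchanged and that highly expressing cells lack aggregates. If the array passes and gives the expected gain, we will adopt it with its native strands and lower the illumination accordingly.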